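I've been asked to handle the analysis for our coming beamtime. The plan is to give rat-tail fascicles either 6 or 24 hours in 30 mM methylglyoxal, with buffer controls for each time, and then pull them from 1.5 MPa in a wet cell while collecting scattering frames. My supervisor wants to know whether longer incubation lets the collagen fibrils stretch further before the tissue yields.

Most people would go straight to (D − D₀)/D₀ and plot it against incubation time. But incubation moves D₀ too: it is about 1 nm below controls at 6 hours and nearly 2 nm below at 24. Even with identical final periods, I'd see strain climb by roughly one and a half and then three percentage points. Plain D − D₀ would have the same trouble.

So my first plot will be D₀ by group, from the first frames, with hydration and pre-stress matched. If the gaps exceed our precision and matter beside the 2–3 nm that controls extend, I'll start by reading absolute D at tissue yield, using the 0.2% offset. For each incubation I can then write Δextension = ΔD_yield − ΔD₀, treated minus control.

It's tempting to say that the fibrils just recover what they lost, but that's unproven, and they might really have a new rest length. I'll give my supervisor both terms, plus strain and stress, and write "reaches a longer period" only where absolute D supports it.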